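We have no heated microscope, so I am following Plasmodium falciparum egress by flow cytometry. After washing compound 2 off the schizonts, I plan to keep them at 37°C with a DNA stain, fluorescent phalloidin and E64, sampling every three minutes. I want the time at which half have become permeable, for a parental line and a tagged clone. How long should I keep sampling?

Set that duration from a 30-minute pilot without E64. The drug also slows the vacuole rupture and poration it permits, so your half-time could come out about double, and the clones could look misleadingly alike.

Uninhibited cells burst seconds after porating. Count remaining schizonts against counting beads, and report the time from washout to half their total decline as an upper bound for poration. Keep a separate E64 tube to confirm that poration occurs.

Labs disagree about this delay, and masking is less certain, so check both clones with and without E64 on several days.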